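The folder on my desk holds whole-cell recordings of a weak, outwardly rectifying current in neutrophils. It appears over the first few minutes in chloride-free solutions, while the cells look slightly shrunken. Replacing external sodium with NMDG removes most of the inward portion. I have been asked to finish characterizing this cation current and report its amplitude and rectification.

What does NMDG actually tell me? It identifies the inward charge carrier, but the outward limb could still be bath anions moving in. Shrinkage is no reassurance, because a dialysed neutrophil activates its volume-regulated anion channels anyway. Removing chloride does not settle it either, as they conduct substitutes as large as gluconate.

I will look through the voltage steps for instant activation, missing tails and a sag beyond about +90 mV, although a lack of sag would clear nothing. A better test is to perfuse chloride once the current has developed, with free divalents unchanged and junction potentials accounted for. A larger outward limb would expose an anion pathway.

For the numbers I report, I need that pathway silenced. I will first record with amphotericin perforation, where it hardly develops, and see whether the cation current tolerates NPPB. If so, I will repeat the ruptured recordings in gluconate, at about 150 mM pipette ionic strength, with 100 µM NPPB present before break-in. I cannot predict the leftover current precisely, so I will repeat the chloride test under block before calculating rectification.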